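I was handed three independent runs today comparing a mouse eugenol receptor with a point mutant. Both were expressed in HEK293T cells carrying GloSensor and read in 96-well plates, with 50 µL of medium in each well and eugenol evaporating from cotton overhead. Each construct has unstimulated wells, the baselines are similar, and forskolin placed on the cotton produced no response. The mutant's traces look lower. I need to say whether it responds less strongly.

I would normally subtract the unstimulated traces and compare peaks, which can mistake a difference in medium volume for a receptor effect. That happens when some wells are drained to help vapor reach the cells, since a shallow layer actually weakens the response. Here both constructs and their controls sat in 50 µL, so that concern does not apply.

I will go ahead with the ordinary analysis, subtracting each construct's control at every time point and dividing the mutant peak by the wild-type peak within each run. Ratios consistently below one will support a weaker mutant response.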